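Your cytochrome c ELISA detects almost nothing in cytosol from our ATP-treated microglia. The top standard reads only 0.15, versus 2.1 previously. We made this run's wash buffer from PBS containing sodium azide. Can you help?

The azide is the likely culprit, assuming the kit uses HRP detection, because it inhibits peroxidase. With the top standard at 0.15, this run tells you nothing about your microglia.

Remake the wash buffer from the kit concentrate or azide-free PBS with 0.05% Tween 20, flush the washer, and check your diluents for azide too. Repeat with fresh wells and freshly prepared standards.

Before using more sample, mix a little diluted conjugate with TMB, which should turn blue quickly. If it doesn't, replace the conjugate or substrate. If it does, run one strip of standards and look for a top reading near 2.

Should the curve recover but the cytosol stay low, check spike recovery, then look for mitochondrial loss against untreated cells and assay detergent-treated medium, since ATP-treated microglia may export released cytochrome c in microvesicles.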